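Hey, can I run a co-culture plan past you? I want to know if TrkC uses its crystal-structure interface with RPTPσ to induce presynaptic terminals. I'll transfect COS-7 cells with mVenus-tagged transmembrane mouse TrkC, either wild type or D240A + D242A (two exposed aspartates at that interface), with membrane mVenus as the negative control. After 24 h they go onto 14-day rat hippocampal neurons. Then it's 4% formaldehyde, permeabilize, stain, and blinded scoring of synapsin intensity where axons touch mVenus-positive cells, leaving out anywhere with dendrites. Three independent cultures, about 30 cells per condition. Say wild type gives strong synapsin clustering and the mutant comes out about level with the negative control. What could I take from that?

Your comparison assumes that both constructs present similar amounts of folded TrkC to the axons. Selecting mVenus-positive cells doesn't guarantee that, because protein retained inside the cell also fluoresces. However, a fall from strong clustering to background in overexpressing COS-7 cells would probably need a severe loss of surface protein. Changing two exposed aspartates to alanine rarely does that, whereas removing two charged contacts can readily abolish binding. Misfolding is therefore the less likely explanation.

The mutations could also disturb another partner's binding. Neurotrophin-3 is the obvious candidate, but it binds the second Ig domain, away from these residues. The related phosphatases are harder to exclude formally, although TrkC's preference for RPTPσ makes them unlikely to be responsible.

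I would take the result as good evidence that TrkC needs this interface to induce presynaptic differentiation, most likely by engaging axonal RPTPσ. To support that, stain some unpermeabilized cells for the TrkC ectodomain and confirm comparable surface levels, which I expect you will find. Describe the outcome as synapsin clustering, since the assay doesn't show that the terminals release transmitter.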